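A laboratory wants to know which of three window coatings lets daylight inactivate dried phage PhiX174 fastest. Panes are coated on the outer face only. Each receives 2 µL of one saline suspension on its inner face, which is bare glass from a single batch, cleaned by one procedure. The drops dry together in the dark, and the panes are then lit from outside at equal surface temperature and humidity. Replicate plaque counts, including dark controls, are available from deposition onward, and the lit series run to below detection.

Most people would first plot the counts and compare when they reach the detection limit. We can see whether that is justified by following how a count comes about.

A drop of volume V and concentration C carries CV infectious units. It settles as a roughly spherical cap with contact angle θ, whose base radius satisfies r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)]. Drying leaves an average density D = CV / (πr²). Later counts depend both on the conditions the deposit experiences and on D, because denser deposits remain detectable longer.

For identical drops on two panes, CV cancels, leaving D₁/D₂ = (r₂/r₁)². Trouble therefore arises when the receiving surfaces wet differently. A 2 µL drop covers about 12 mm² at 20° and 2.5 mm² at 100°, giving almost a fivefold difference in density that would have to be removed to isolate other effects.

In this experiment, the liquid never touches a coating. Every drop lands on the same bare, identically cleaned glass and dries under the same conditions. Thus θ and r are common to all panes, and D₁/D₂ = 1. Equal drops really are equivalent inocula, and the first instinct is correct.

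The analysis follows directly. Convert plaque counts to infectious units per deposit, using the dilution and elution volumes. For each coating, fit log titer against log exposure time, excluding zero because it has no logarithm, and allow curvature. Solve each fit for the time at which it meets a common detection limit. Obtain confidence intervals for those times and their ratios, for example by resampling replicates. Finally, compare with the dark controls to establish how much of the loss is due to light. A clearly earlier crossing identifies the coating that permits the fastest inactivation under this illumination.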